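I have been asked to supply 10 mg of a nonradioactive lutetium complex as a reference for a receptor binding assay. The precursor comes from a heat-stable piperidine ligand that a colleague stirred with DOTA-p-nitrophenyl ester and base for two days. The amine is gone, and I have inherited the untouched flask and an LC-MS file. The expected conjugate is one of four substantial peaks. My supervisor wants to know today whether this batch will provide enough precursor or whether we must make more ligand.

My first thought is to scale the batch by the area of the product peak, but that could badly underestimate what I have. This reagent can leave conjugate carrying one to three extra p-nitrophenyl groups on the chelator, presumably as esters. Heat removes them. If I purify now, I throw away that share of my precursor and may order a synthesis we do not need.

First I will search the file for neutral masses of amine + 386.18 + 121.02n, with n from 0 to 3. Doubly charged ions would be 60.5 apart, and the adducts should follow the product on C18. If there are none, I can go straight to purification.

If they are there, I will stir the mixture at 70 °C for 3 hours. I must do that before evaporating or adding acid, because losing the base should slow cleavage. The ligand tolerates heat, but any doubt about warm base calls for an aliquot test first.

Then I will rerun a cooled sample, looking for the adducts to vanish and the product to grow. Free p-nitrophenol tells me little, since spare reagent releases it too. These conditions are not optimized, so if adducts linger I will keep heating, check hourly and stop at any sign of degradation. A little water might help a very dry mixture, but that is untested and belongs in an aliquot.

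Next I will cool the flask, remove the solvent and run C18 HPLC in water/acetonitrile with 0.1% TFA, locating p-nitrophenol at 317 nm. I will pool fractions of at least 95% purity, free of adducts and metal complexes, and freeze-dry them.

I cannot promise a particular gain, and nitrophenyl absorbance inflates the adduct areas. My supervisor gets a provisional estimate from the trace after heating, allowing for purification and complexation losses, and a firm answer once I weigh the precursor.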